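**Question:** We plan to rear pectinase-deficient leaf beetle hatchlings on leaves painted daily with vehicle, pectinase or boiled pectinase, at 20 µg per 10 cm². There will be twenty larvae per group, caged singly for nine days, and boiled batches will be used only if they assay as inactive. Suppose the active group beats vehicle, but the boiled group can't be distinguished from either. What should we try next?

**Best answer:** Most people would tell you to boil for longer, but your batch assay already deals with surviving activity.

Look instead at what vehicle leaves out, which is the material as well as its function. A substance can change a readout just by being there, so disabling it needn't return you to baseline. On peptide arrays, even a catalytically dead phosphatase can reduce the staining that is taken to measure phosphate, for reasons nobody has established.

Your dead enzyme is still protein, and probably serves as food. It adds perhaps 1% to the diet's protein, but it lies on the surface, while the rest is behind cell walls that these larvae struggle to open. Judging against vehicle would exaggerate what catalysis does, and discarding the boiled group as a failed control would lose the comparison you need.

Even this little accessible protein can partly rescue such larvae, so repeat the experiment expecting an intermediate boiled group. Add an equal mass of serum albumin as a fourth treatment, with the same wetting agent throughout. If you anticipate 40% survival on vehicle and 90% on enzyme, plan on 65% for both protein controls. That takes about 60 larvae per group for 80% power, and more if the controls sit nearer either end. Then estimate catalysis from active versus boiled enzyme, and the general protein benefit from albumin versus vehicle.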